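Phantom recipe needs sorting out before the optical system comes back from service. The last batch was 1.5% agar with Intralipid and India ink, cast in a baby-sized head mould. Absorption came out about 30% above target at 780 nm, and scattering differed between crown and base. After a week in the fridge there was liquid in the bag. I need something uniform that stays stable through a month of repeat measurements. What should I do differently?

For a month of measurements, I'd switch to platinum-cure silicone with titanium dioxide for scattering and black silicone pigment for absorption. Agar naturally expels water, so it tends to drift even when well made.

Aim for your existing targets, or roughly 0.01 to 0.02 per mm absorption and 0.5 to 1 per mm reduced scattering. Start near 1 mg of titanium dioxide per gram of clear silicone, and dilute the black pigment 1:100 in part A to make a weighable stock. Cast test blocks at three pigment levels, at least 4 cm thick and 10 cm wide, measure at 780 nm and interpolate. Borrow a time-resolved or frequency-domain instrument if you can. Otherwise, have the blocks ready and pour the head once yours returns.

Disperse the powder thoroughly in a little part A before adding the rest, since clumps sink. Add pigment, mix in part B, vacuum degas and pour. Choose a grade with about 30 minutes of working time to limit settling, and test a patch on the mould, because latex, sulphur clay and some printed resins inhibit curing. Epoxy is a good alternative for a rigid head, but needs a deep-pour grade to avoid overheating.

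Your gradient most likely came from separation or uneven mixing during slow cooling. The excess absorption probably reflects ink strength or forgetting water, which contributes about 0.0025 per mm at 780 nm, although wrong scattering can also bias the fit. Check the calculation first, then the diluted ink in a spectrophotometer.

If you must keep agar, use 2%, cool it to 45 to 50 °C before adding warmed, fresh Intralipid and sonicated ink, stir until about 40 °C, and pour into a chilled mould. Seal it and recast weekly.

With either material, keep a block from the same pour as a drift reference, compare crown and base before starting, and always measure at the same temperature.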